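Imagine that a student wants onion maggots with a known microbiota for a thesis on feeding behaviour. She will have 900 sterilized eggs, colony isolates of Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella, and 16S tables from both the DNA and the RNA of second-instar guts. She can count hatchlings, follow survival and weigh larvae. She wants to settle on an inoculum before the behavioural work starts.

**Which table should guide her, and why?**

She should follow DNA, because mixtures near those proportions give normal survival. RNA appeals as a way to leave out dead cells, but mixtures near its proportions lose roughly three quarters of the larvae that would otherwise live. Even germ-free maggots do better.

**How should she prepare and allocate the inoculum?**

She grows the five isolates apart and suspends each in PBS at 10^7 CFU/mL. For 10 mL, she combines 6 mL of Providencia, 1.5 mL of Lampropedia, 2 mL of Lactococcus, 0.1 mL of Koukoulia and 0.4 mL of Brucella. She gives 300 eggs this mixture at 1 mL per 100, gives 300 the natural community, and leaves 300 germ-free.

**What result lets her begin the behavioural work?**

Labs differ in their findings on the two templates, so her own larvae must confirm the choice. Hatch stays normal even with a bad recipe, whereas survival beneath the germ-free group shows harm. She should begin if survival and weight match the natural-community group, and otherwise revise the ratios or strains.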